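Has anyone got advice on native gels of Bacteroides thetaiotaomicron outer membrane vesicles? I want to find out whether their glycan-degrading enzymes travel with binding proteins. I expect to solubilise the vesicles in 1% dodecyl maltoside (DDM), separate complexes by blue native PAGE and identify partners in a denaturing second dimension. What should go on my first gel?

The usual first attempt is plain extract plus dye, but give that lane two companions. In Porphyromonas gingivalis, directly loaded vesicle extracts smear enough to conceal abundant complexes, and an ultrafiltration wash helps considerably. That is a reason to check your species.

Load equal protein from three preparations:

1. Leave one portion untreated.
2. Dilute another to 0.5% DDM with an equal volume of detergent-free sample buffer, without filtering.
3. Wash the third. Start with 200 µl plus 1.8 ml of cold native sample buffer containing 0.5% DDM, and reduce it to 200 µl on a 100 kDa ultrafilter at around 3,000 × g, keeping it cold. Measure its protein afresh and test the flow-through for your enzymes.

Just before loading, give each sample 5% Coomassie G-250, initially 0.5 µl per 20 µl.

A sharp pattern in either unfiltered lane means you can do without the filter. Adopt the wash if it alone gives sharp bands and your enzymes are retained.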